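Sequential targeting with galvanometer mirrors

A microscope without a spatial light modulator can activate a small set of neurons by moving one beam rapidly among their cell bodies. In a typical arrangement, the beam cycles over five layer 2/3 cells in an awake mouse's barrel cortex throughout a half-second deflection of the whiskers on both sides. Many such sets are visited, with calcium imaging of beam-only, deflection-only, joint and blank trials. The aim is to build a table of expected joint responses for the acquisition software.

The table needs separate rules for different cell classes, because the interaction between light and touch arises in the cortex, however the beam is steered. Cells well driven by contralateral whiskers reach about the sum of their individual responses. Untuned and ipsilateral-preferring cells typically miss it by around 0.1 ΔF/F. One fitted offset would be dominated by this second, much larger population and would wrongly penalise the first.

1. Label each neuron by side preference and responsiveness, using ROC analysis of trials reserved for that purpose.
2. Average by label across sets, since any five targets may be a mixture.
3. For well-driven cells, enter the beam response plus the deflection response, with nothing deducted. Values of 0.32 and 0.18 give 0.50.
4. For other cells, enter that sum less 0.1. Values of 0.32 and zero give 0.22.

The offset is not well established across stimulation patterns or powers. Compare each entry with the recorded joint trials, revise it class by class, and confirm that the gap from the plain sum closes as sensory responsiveness rises.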